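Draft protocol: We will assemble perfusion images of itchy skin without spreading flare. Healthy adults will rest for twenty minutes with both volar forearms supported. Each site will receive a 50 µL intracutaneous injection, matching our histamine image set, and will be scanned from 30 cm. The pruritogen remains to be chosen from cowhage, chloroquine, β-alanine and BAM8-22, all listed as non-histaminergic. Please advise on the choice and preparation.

Comments: The draft fixes a route first, and then treats the agents as interchangeable because they share a label. Yet the nerves that a substance excites depend partly on where it is deposited, so a reputation earned with one route may not survive another.

Here, cowhage owes its reputation to spicules, which leave about 1 cm² of vasodilation. Injecting the extract gives about 14 cm² and more pain, probably by reaching deeper mechano-insensitive C-fibres. Injected chloroquine also flares. Either would fill your negative set with positive images.

Keep cowhage for spicule work, and proceed as follows.

1. Prepare β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL in synthetic interstitial fluid at pH 7.4. Although BAM8-22 can release histamine and redden the site slightly, this low dose causes no widespread flare.
2. Inject 50 µL at separate sites, at least 10 minutes apart, and include vehicle.
3. Scan at baseline, 1.5 and 3.5 minutes, keeping the larger response area. Record itch and pain separately.
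4. Start with 1 cm² as the flare threshold, and check it against vehicle and histamine sites.
5. Pilot both agents before labelling images, and review any trial with spreading flare or peak itch below 1 out of 10.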